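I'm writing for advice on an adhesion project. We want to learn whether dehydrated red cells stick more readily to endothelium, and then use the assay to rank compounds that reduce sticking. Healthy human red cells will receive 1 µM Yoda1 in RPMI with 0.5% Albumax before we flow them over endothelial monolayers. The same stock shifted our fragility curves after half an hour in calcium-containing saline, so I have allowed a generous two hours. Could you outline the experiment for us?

The most important change is a longer pretreatment. In RPMI/Albumax, that dose takes about 6 hours to produce detectable dehydration. At two hours, you could end up ranking compounds against some other consequence of PIEZO1 activation. RPMI's 0.42 mM calcium probably limits Gardos channel opening, although the two solutions differ in other ways too.

1. **Establish the onset first.** Incubate cells from about four donors at 37 °C with Yoda1 or matched vehicle. Collect both at 0.5, 3, 6 and 24 hours, and expect no separation at the first two times.

2. **Run a positive control that day.** Use 1 µM for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

3. **Measure fragility.** Transfer 10 µL of cells into 250 µL of each hypotonic saline, leave for 5 minutes, pellet, and read the supernatant at 415 nm. Obtain the half-lysis tonicity, C50, from a four-parameter sigmoid. Dehydration makes C50(treated) − C50(vehicle) negative.

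4. **Interpret the early samples.** A shift in saline alone points to a delay caused by the medium. No shift in either calls for checking the drug and assay. Don't judge by microscopy, since echinocytes appear and round up again before measurable water loss.

5. **Verify the late samples.** Calculate (wet mass − dry mass)/dry mass for the pellets, allowing for trapped medium, and check that potassium loss exceeds sodium gain.

6. **Then test adhesion.** Choose a time with confirmed water loss, and check hydration in the suspension you actually perfuse. Keep a two-hour arm to reveal any sticking that precedes dehydration. Rank compounds only after that.

The six-hour figure rests on sparse evidence, and smaller changes may come sooner. Add intermediate samples once you have bracketed the onset, and recheck it if you alter the dose, calcium or preculture, or use donors with PIEZO1 variants.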